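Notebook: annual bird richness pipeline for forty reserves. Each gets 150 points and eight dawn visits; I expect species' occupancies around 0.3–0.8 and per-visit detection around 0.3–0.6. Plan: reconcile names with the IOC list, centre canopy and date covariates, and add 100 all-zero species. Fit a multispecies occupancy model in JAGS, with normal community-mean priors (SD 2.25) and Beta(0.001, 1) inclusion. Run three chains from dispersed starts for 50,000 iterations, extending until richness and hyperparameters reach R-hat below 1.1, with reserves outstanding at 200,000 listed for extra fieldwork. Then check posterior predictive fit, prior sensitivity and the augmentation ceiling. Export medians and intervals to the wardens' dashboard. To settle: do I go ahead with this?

Estimated richness here is the observed species count plus however many all-zero species the model includes, so its behaviour depends on how easily a species could be missed. At the low end of the stated ranges, eight visits detect a species at an occupied point about 94% of the time. With occupancy of 0.3, that gives roughly a 28% chance per point, and the chance of missing it at all 150 points is roughly one in 10²¹. Unless the community includes much rarer species, the posterior should sit almost entirely on the observed count.

One hundred added species is therefore ample. The Beta(0.001, 1) prior favours fewer unseen species, but the data should dominate, and sensitivity checks are planned. The community-mean priors comfortably cover the expected values on the logit scale.

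The difficulty lies in the stopping rule. R-hat compares variation between chains with variation within them. If no species are missing, richness can be identical in every draw, making R-hat zero divided by zero. If one chain briefly admits an extra species, some versions can instead give a high value despite practical agreement. An undefined value never satisfies a requirement to fall below 1.1, so the pipeline could crash, or run to 200,000 iterations and list completely surveyed reserves for extra fieldwork. More visits would only make richness more constant, and the later model checks would not correct that list.

The pipeline should go ahead with one change to the convergence rule. Apply R-hat to the continuous hyperparameters, and where richness is constant or nearly so, accept it when the chains agree on the probability of any unseen species, without triggering extensions or fieldwork. A zero-width dashboard interval is then a legitimate result under the model. The risk of false flags is high if the stated ranges hold, although the exact failure depends on how the software handles undefined values.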